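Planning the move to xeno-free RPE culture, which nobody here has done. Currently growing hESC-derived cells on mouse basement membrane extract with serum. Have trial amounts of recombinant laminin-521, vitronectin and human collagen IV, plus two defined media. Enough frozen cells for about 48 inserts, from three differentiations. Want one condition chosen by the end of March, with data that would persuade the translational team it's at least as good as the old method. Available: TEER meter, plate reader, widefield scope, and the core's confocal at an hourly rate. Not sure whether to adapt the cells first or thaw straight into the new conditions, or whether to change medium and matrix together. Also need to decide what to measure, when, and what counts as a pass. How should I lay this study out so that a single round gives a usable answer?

Thaw straight into the new conditions and vary medium and matrix together, since they can interact. Six combinations plus the old method, across three differentiations in duplicate, takes 42 inserts. Use the remaining six for both new media on the old matrix, once per differentiation. Keep gradual adaptation as the fallback if attachment fails.

Start around 10 µg/mL for laminin and vitronectin and 10 µg/cm² for collagen IV. Seed at your usual density, treat ROCK inhibitor use identically throughout, and spread conditions across plates. Confirm that the media supplements are xeno-free, and thaw by mid-January to allow eight weeks plus analysis.

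Photograph attachment on day two, then record morphology and blank-corrected TEER weekly. At weeks four and eight, measure apical and basal PEDF and VEGF over 24 hours. Finally, use one duplicate for outer segment phagocytosis and cut up the other for ZO-1, ezrin, BEST1 and RPE65 staining. Reserve confocal for the finalists and control, scoring polarity as basolateral over apical BEST1 intensity in side views that resolve both surfaces. Treat the VEGF ratio as supporting evidence, since coatings may flatten or reverse it in polarised cells, particularly in short collections.

Agree pass criteria with the translational team beforehand. I'd propose TEER, PEDF and phagocytosis at least 80% of the matched control in every differentiation, with apical ezrin, a BEST1 ratio above one and comparable marker expression. Three differentiations support a practical choice, though probably not formal non-inferiority. Pick the most consistent passing condition, breaking ties on GMP availability and cost.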